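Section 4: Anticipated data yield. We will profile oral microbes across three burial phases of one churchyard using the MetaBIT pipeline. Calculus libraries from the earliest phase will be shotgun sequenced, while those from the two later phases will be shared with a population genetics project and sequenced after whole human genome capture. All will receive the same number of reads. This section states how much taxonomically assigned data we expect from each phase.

A single shotgun assignment rate applied to all three phases would overstate assignment in the later two, and the shortfall could be mistaken for a change over time. In ancient calculus, human genome capture roughly halves the fraction of apparent 16S reads assigned to OTUs, although the 16S proportion does not fall. The drop also appears with MetaBIT, so our choice of pipeline does not avoid it. We therefore expect poorer assignment in the captured phases, with broadly similar phylum proportions for any given sample.

To size the effect in our pipeline, we will sequence a few later-phase libraries before and after capture and analyse equal-sized subsamples with identical settings. The deciding measure will be unique assigned reads per million sequenced, with duplicates retained in the denominator.

If that measure holds, depth will stay as planned. If it declines, we will try a proportionate increase and verify that it supplies additional unique assigned reads. We will check paired profiles before interpreting ranks below phylum, and we will compare phases at a common depth chosen from assigned counts.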